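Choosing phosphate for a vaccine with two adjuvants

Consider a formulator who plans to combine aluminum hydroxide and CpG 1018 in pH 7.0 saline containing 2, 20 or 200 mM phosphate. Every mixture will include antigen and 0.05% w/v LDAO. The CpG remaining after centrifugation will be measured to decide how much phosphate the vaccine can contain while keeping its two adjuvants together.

Supernatant readings fall whenever CpG leaves solution, whether or not it adsorbs. LDAO at 0.05% removes CpG 1018 without any aluminum, even in pH 7.0 saline that shows no precipitate. A phosphate level can therefore be credited with binding it does not support. Hold LDAO to the minimum the antigen requires. Since findings are mixed across laboratories, incubate and centrifuge replicate aluminum-free CpG tubes with and without LDAO in each candidate buffer, and compare absorbance at 260 nm. Select the phosphate concentration using binding measured where aluminum-free recovery is complete.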